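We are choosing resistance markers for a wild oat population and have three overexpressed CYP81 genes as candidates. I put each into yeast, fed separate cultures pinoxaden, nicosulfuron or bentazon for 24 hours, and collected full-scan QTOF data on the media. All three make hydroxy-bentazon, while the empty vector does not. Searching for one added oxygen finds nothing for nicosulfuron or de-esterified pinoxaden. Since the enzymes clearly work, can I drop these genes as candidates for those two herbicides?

Pinoxaden is hydroxylated on an aryl methyl group, and you left the resulting primary alcohol with live yeast for a day. By then I would expect the carboxylic acid, possibly with no alcohol remaining. Yeast does reduce aldehydes back to alcohols, but the competing step to acid is effectively irreversible and gradually wins. Ring-hydroxylated bentazon is a phenol and cannot go that way, which is why the same search worked for it.

Keep the genes for now, and do the following.

1. Reopen your pinoxaden files and extract m/z 347.160 in positive mode. That is the de-esterified ion, 317.186, plus 29.974. View the aldehyde at 331.165 and alcohol at 333.181 alongside it. Inspect the traces by eye, because the acid may fall below your peak-picking threshold.
2. Require more acid than in the empty-vector medium, then verify its identity by MS/MS or a standard.
3. Prepare microsomes and test nicosulfuron, plus pinoxaden for any clone that is still blank. An enzyme can turn over bentazon in cells yet reveal its nicosulfuron activity only in microsomes. Poor uptake is a suspected explanation, but it is unproven. Keep the culture assay too, because pinoxaden activity can be missed in microsomes.
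4. If the formats disagree, repeat them at the same herbicide concentration and measure how much enters the cells.
5. If you find acid and want the route, take samples after 1, 3 and 6 hours to catch the alcohol. Also supply the alcohol to vector-only yeast to see whether the host completes the conversion.

The acid prediction comes from a narrow range of enzymes and conditions, so let your own traces decide. A confirmed peak would support hydroxylation by your CYP81, although wild oat itself may accumulate a different metabolite. To rank the enzymes by specific activity, you will need microsomes with measured P450 content.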